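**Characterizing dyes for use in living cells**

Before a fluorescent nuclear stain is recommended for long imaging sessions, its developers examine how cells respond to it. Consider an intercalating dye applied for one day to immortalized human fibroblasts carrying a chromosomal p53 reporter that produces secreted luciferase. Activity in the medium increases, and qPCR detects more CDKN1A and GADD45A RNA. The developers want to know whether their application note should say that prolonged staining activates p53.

Two measurements cannot confirm a mechanism when one alternative explains them both. Intercalators that destabilize nucleosomes can turn on chromosomal p53 reporters without p53, and at least one similarly induces native targets. The probable reason is that stress-response promoters hold paused polymerase and easily displaced nucleosomes. Even a rise in p53 protein leaves the question open.

The essential experiment is to repeat both measurements in parental fibroblasts and a matched pool of p53-knockout clones. Since resting p53 is scarce, confirm its absence in drug-treated samples. Cells expressing dominant-negative p53 provide a second test.

Include bleomycin, which breaks DNA without removing histones and should induce the reporter only in parental cells. Also include CBL0137, which disrupts chromatin and should induce it in both populations. Doxorubicin does both things and cannot distinguish them.

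Titrate the dye in small steps, since a bell-shaped response may peak within about a threefold concentration span. Follow overall transcription with ethynyl uridine. Express signals per cell, verify that knockout values are above background, and calculate the following for each genotype:

Fold induction = treated ÷ vehicle

Absolute increase = treated − vehicle

Both are needed because losing p53 can reduce basal output several hundredfold.

If knockout eliminates induction, the response depends on p53. Any remaining induction demonstrates an independent component, without excluding a contribution from p53 in parental cells. In that event, look for histone depletion from chromatin, FACT recruitment to the chromatin pellet, or loss of the micrococcal nuclease ladder. Parallel comet, γH2AX and p53 phosphoserine 15 assays should change little with chromatin damage alone.

Support for this effect is limited to a few intercalators in human lines, and results elsewhere are mixed, so verify it with the paired cells and controls. Until then, the note should report higher reporter activity and transcripts, with p53's role undetermined.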